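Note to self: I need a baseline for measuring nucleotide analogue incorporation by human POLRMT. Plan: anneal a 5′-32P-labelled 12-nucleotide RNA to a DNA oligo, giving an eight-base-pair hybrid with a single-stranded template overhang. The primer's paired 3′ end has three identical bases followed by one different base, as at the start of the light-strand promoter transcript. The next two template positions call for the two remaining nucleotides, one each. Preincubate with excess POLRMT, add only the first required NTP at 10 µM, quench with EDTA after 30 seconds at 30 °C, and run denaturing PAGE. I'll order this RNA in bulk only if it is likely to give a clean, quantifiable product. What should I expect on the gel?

An eight-base-pair hybrid is close to what POLRMT holds during elongation, and a preannealed scaffold needs no initiation factors. Such a short duplex may breathe at 30 °C, but excess enzyme should stabilize it. Primer that fails to assemble will remain at twelve nucleotides, reducing the yield without adding bands.

The three identical bases raise the possibility of slippage. However, the run is already made and is followed by a different base, so shifting the RNA by one position would mispair its 3′ end. Reiterative addition would also need the nucleotide matching the run, which is absent. The supplied NTP differs from the terminal base as well, and is called for only once. I see no easy route to a ladder.

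The concentration and time matter more. With nanomolar NTP or a millisecond quench, extension would be incomplete. With millimolar NTP for many minutes, correct addition would have long finished while misincorporation kept accumulating. At 10 µM for 30 seconds, I expect correct addition to finish within the first few seconds, with the mismatch at the next position thousands of times slower. That puts the reaction on a useful plateau, although the band will measure the productive fraction of primer and not a rate. An analogue could therefore match this endpoint while being a much poorer substrate.

Shorter products seem unlikely because very little pyrophosphate will accumulate and POLRMT has no proofreading exonuclease. Contamination with the next required NTP could give some fourteen-nucleotide product, but it should be minor with a clean stock. Any delay in EDTA quenching is negligible on this timescale, and a high-percentage gel readily separates twelve nucleotides from thirteen.

I expect one dominant, quantifiable band at thirteen nucleotides, some residual primer beneath it, and at most a faint band at fourteen. I am fairly confident of that pattern, though less sure of the fraction extended. I would order the RNA in bulk, purified to full length, and include a no-NTP lane as the reference for quantification.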